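Why would an old mutant be tougher than a new one? A yeast library knockout can survive overnight drug stress that kills a freshly made equivalent, probably because repeated passage has favoured compensating mutations. Planning from it overestimates survival.

My other reading concerned T cells carrying an HIV reporter. Integrated copies dwindle as cultures divide, probably because cells expressing viral genes lag behind those with silent copies. Both populations come to be dominated by their least burdened members.

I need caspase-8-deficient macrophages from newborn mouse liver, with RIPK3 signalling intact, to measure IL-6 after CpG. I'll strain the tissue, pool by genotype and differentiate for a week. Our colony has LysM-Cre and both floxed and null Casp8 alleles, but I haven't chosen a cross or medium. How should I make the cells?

I too must expand cells under a burden, so any that evade it could prevail. Undeleted progenitors would be my compensated yeast or silent T cells, shrinking the IL-6 difference. Pairing flox with null sounds efficient, but one excision may kill progenitors early and favour exactly those cells.

With marrow, flox/null in L929 medium can fail, while flox/flox LysM-Cre in 100 ng/mL recombinant M-CSF can work without necroptosis rescue. I'll borrow that entire combination and leave the null allele out. The timing explanation is unproven, labs differ, and liver may differ too, so I'll first compare yield with Cre-negative littermates and check day 7 cells by PCR and immunoblot.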